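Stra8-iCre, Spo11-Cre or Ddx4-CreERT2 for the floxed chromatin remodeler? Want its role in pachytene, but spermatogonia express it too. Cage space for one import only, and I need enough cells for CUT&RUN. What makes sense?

I'd import Spo11-Cre. It comes on in early meiotic prophase, so it spares spermatogonia, and every adult male supplies mutant spermatocytes without tamoxifen. The main risk is that protein made earlier persists into pachytene and masks the phenotype. Check the published timing and efficiency of the particular line before ordering.

Stra8-iCre starts in undifferentiated and early differentiating spermatogonia, so you could lose the cells before pachytene or see defects inherited from earlier stages. It becomes the better choice if you know the protein is very stable and dispensable in spermatogonia.

Ddx4-CreERT2 also deletes in spermatogonia, and mosaic recombination would dilute your CUT&RUN differences. I'd choose it if you expect the remodeler to be needed in leptotene or zygotene too, since cells already in pachytene can lose a protein within days, without dividing. If they then die without being replaced, waiting weeks leaves you mostly escapers. The timing depends on the protein, so stain and count pachytene cells per tubule 0, 2, 4, 6 and 8 days after the last injection. Collect on the earliest day when most are negative and counts are still near those of tamoxifen-treated controls.

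Breed for flox/null, Cre-positive males, so only one allele has to recombine, and use flox/+ Cre-positive littermates as controls. Bring the Cre through the mother where the line allows, and genotype for the deleted allele every generation, since germline Cres transmit it. Before scaling up, stain sections for the remodeler with SYCP3 and γH2AX, and add H1t to see whether cells reach mid pachytene.

For CUT&RUN, aim for 50,000 to 100,000 cells per histone mark and nearer 250,000 to 500,000 for the remodeler. Hoechst 33342 sorting typically gives several hundred thousand pachytene and diplotene cells per normal adult, so allow one or two males per replicate and three replicates. Check each sort on spreads for loss of the remodeler and for staging, because a shift in substages can masquerade as a chromatin change. Include IgG and H3K4me3 controls, and try light fixation, around 0.1% formaldehyde for a minute, if the remodeler signal is weak.

If the mutants arrest or sorting is poor, synchronize spermatogenesis in pups with WIN 18,446 followed by retinoic acid, and collect matched stages before cells are lost. While the import is under way, work up the antibody on wild-type cells, as that is often the slowest step.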